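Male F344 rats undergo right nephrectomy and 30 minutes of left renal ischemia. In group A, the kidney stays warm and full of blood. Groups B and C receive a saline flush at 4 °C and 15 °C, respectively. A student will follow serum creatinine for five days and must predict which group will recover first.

**1. Which group probably recovers first?**

Group A does, because brief warm ischemia is mild. Cold saline can worsen injury and prolong it through day 5.

**2. Will B outperform C?**

Probably not, because saline is similarly harmful at both temperatures. Cooling's benefit depends on the fluid, so flush with a preservation solution such as histidine-tryptophan-ketoglutarate (HTK), which injures less and works best at 4 °C.

**3. How should the student check this?**

Published findings are mixed. Compare both fluids at both temperatures against clamping alone, keeping ischemia time equal.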